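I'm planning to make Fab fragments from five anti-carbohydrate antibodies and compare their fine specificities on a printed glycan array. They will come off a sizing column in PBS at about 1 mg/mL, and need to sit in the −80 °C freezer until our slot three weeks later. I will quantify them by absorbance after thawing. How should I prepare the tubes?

You will be characterizing these molecules after an ordeal that might change them. Proteins injured by freezing can become stickier, probably by partly unfolding or aggregating. Any spots gained that way would look like finer distinctions between your Fabs, or like an effect of removing the Fc.

With whole IgG, freezing in bare buffer can yield spurious, selective-looking glycan signals with little change on analytical SEC. I only suspect the same of Fabs, so take the precaution and test it. Add one part 1 M trehalose to four parts protein before freezing single-use aliquots. That gives 0.2 M and, unlike the alternative of 1% BSA, leaves absorbance usable. Keep some of each unfrozen. On the array, compare fresh and repeatedly frozen, unprotected control Fab to locate damage-sensitive spots. Well-preserved samples should match their unfrozen references there.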